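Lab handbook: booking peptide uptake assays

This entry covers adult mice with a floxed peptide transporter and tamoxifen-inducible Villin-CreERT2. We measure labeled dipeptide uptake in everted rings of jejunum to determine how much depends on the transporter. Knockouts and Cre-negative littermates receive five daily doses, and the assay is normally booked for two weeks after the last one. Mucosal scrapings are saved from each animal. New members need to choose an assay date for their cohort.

Keep the usual two-week booking. Longer waits matter when persistent cells, such as those of kidney tubules, retain a stable transporter after losing its mRNA. Jejunal epithelium is replaced within days.

1. Dose both genotypes identically, so that tamoxifen effects are shared.
2. Wait the standard fortnight, because by then the drug has largely cleared and descendants of recombined stem cells have replaced the old enterocytes.
3. Measure uptake as planned, since the old transporter was shed with those cells.
4. Blot the scrapings as routine confirmation that deletion worked.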